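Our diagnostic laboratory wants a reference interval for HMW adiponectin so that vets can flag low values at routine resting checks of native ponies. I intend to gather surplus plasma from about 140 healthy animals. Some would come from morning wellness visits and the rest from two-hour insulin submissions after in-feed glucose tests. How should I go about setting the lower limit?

Build the interval from resting samples only. Across horses and ponies, median HMW adiponectin is roughly 20–50% higher two hours into the in-feed test, so including those submissions could lift your lower limit and wrongly flag healthy resting ponies. No fixed conversion will make them usable, since the change varies and about a third of animals show no rise. Ask practices to withhold hay and concentrates for three hours and collect before any meal. Calculate the limit from those tubes, and require the same conditions for patient samples.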